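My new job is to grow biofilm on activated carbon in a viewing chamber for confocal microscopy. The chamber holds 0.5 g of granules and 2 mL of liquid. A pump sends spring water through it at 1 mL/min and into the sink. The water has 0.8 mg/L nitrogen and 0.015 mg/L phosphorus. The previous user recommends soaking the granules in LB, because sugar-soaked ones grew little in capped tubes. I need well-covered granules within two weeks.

The chamber looks like a small tube, but its liquid is replaced every few minutes. The cells can draw on everything that passes through, so poor growth in capped tubes says little about them.

Multiplying concentration by flow and time, then dividing by dry mass, gives my budget. Over eight days, 11.5 L brings about 18 mg nitrogen and 0.35 mg phosphorus per gram. That exceeds the roughly 1.2 mg and 0.26 mg needed for 10 mg of substrate carbon. With minerals provided, I want a substrate that resists washing away. Sucrose does, whereas about half of a glucose load can leave.

I will shake the granules for 24 hours in 25 mL of sterile 0.48 g/L sucrose, verify uptake by dissolved organic carbon, and rinse briefly before mounting them. Imaging should centre on day eight, near the temporary peak.

The several-fold advantage over LB is expected for packed columns and is less certain in this chamber. I will check it with LB-loaded and unloaded chambers, sonicating all samples alike for flow cytometry.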